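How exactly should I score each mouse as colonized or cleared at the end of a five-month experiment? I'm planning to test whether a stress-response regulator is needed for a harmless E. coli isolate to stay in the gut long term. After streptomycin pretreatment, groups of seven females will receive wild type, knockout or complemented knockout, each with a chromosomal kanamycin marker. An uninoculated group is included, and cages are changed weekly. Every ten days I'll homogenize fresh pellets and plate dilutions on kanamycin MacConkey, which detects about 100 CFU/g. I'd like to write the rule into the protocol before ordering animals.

The simplest rule would call a mouse cleared if its final plate is blank. That works only if falling below 100 CFU/g is permanent. Once the microbiota recovers from streptomycin, E. coli can drop to low levels, and shedding can fluctuate around the detection limit. A small population in the cecum or mucus could give a blank plate and then reappear, so neither the first negative nor a single final negative establishes loss.

Other errors seem more manageable. A chromosomal marker should be stable, and the uninoculated group will reveal resistant background flora. Weekly cage changes limit reseeding from old bedding, although cagemates can still exchange bacteria, so strains need separate housing and cage must be accounted for in the analysis. Bile salts could undercount a stress-response mutant, which would imitate the very phenotype under test and matters most near the detection limit.

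Intermittent detection is a substantial risk over five months, so the rule should rest on consecutive samples. Score a mouse as colonized if the marked strain is recovered from any of the last three scheduled samples, for example days 130, 140 and 150. Score it as cleared, defined as persistently undetectable, only if all three are negative and the terminal check below is also negative. Continue sampling every mouse after negative results, let any later positive cancel an earlier apparent loss, and record blank plates as below the detection limit. Three samples is a practical convention, and a missing sample should not count as negative.

For the terminal check, enrich cecal contents and colon tissue in bile-free kanamycin broth, then plate on bile-free kanamycin agar and confirm the strain by PCR. This addresses both hidden carriage and bile sensitivity. A mouse positive only at that step should be scored as colonized and reported as a low-level carrier.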